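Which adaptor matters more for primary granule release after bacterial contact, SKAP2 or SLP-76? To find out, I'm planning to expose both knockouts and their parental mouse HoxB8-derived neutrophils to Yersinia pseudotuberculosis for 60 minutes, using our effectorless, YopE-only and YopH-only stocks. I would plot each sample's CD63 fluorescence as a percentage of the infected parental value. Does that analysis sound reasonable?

Compare each genotype with its own uninfected cells, and collect released myeloperoxidase (MPO) from the very wells you use for flow.

Your proposed plot mixes up where cells begin with how far they move. SLP-76 knockouts have reduced surface CD63 before infection and end below the parent, yet they rise by a similar or greater factor.

The MPO matters most for your YopH arm. Expect that effector to abolish detectable MPO release while the CD63-positive share stays near half its uninhibited value. Other CD63-bearing vesicles might still be reaching the surface. However, the discrepancy comes from assays run apart at unequal infection doses, and MPO's modest range could conceal some release. YopE is simpler, as both signals decline partly in parental cells and further without SKAP2.

Here is how I'd proceed.

1. Set up all three lines with medium alone and with each strain at one common dose, in three independent experiments.
2. At 60 minutes, save each supernatant for MPO and stain the corresponding cells.
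3. For both measurements, work out infected/resting and Δ = infected − resting. Show both, because a healthy-looking ratio can accompany a small Δ.
4. Calculate inhibition as 1 − Δtest/Δcontrol. To assess an adaptor, use the parent with effectorless bacteria as the control. To assess an effector, use the same line with effectorless bacteria.
5. If resting CD63 differs, measure the total in permeabilized cells. With parental staining comfortably above background, an undiminished total means the knockout has enough protein. Reproduce the shift in a separately derived knockout.

Don't automatically favor MPO, since its ranking has not been shown to be truer. Use CD63 to compare the adaptors wherever the inhibition estimates coincide. Wherever they separate beyond replicate variation, run elastase as well and base the comparison on what the cells secreted.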